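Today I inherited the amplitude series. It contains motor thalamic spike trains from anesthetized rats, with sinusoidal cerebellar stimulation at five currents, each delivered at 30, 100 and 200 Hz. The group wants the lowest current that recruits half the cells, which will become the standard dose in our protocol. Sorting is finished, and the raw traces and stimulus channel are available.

The dose depends on how I define recruitment. Opposite walls of a cerebellar fold probably respond on alternate half-cycles, giving thalamic cells two firing peaks 180° apart. If a second peak emerges as current rises, ordinary phase locking could fall while entrainment strengthens, and I might recommend too much current. I am most wary of 100 Hz.

For every cell, current and frequency, I'll plot the spike phases θ and compute both |mean(exp(iθ))| and |mean(exp(2iθ))|. The second stacks opposing peaks. A cell is recruited when its better score clears 4.2/√N, with N its spike count. I'll tag it bimodal if the doubled score wins.

Artifacts grow with current too, so I need to subtract a moving cycle-averaged template and compare waveforms by phase before believing any second peak. I'll also estimate chance from false periods unrelated to the stimulus or its harmonics, allowing for fifteen conditions.

Then I can read the halfway point from each recruitment curve and report how far it moves under other cutoffs.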